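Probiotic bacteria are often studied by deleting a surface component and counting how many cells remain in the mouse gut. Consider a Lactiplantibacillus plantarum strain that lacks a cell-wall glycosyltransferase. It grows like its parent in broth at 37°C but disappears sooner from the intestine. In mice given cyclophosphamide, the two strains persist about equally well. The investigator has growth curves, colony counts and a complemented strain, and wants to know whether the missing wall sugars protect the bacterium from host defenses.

Two facts about mice must be dealt with before crediting immunity. Their core temperature cycles from about 36.5°C by day to 37.8°C at night, and a mutant that is normal at 37°C can fail at 38°C. Cyclophosphamide can also cool them by about 1°C. The drug could therefore rescue the mutant alone simply by removing the nightly heat.

Begin by growing the parent, mutant and complemented strains at 36, 37, 38 and 39°C, plus their routine culture temperature. Use both broth curves and dilution spots on agar, since severity can differ. Place a calibrated probe in medium-filled central and outer wells and aim for ±0.2°C, because a one-degree error could hide the defect.

At each temperature, divide the mutant's growth rate by the parent's, using at least three independent runs. Look for a falling ratio, as the parent may slow too. Refine any drop in half-degree steps and confirm that complementation corrects it.

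Next, record core temperatures in drug and vehicle groups during light and dark phases, before and throughout the experiment. Suspect confounding if the ratio is worse at vehicle temperatures. If relative growth and viability are constant across the measured range, cooling is an unlikely explanation.

For each group, calculate the deficit as mean log10 parent burden minus mean log10 mutant burden. Cooling and immunosuppression can both shrink it, so a strain-by-treatment interaction cannot separate them. Instead, warm treated mice to match control core temperatures. Rescue that vanishes supports a thermal cause, while rescue that remains supports immunity or another drug effect, including changes to the mucosa and microbiota. Alternatively, use targeted immune depletion, confirming that it works and leaves temperature unchanged.

Evidence for rescue by cooling is thin, indirect and limited to fungi in the lung, so establish both the temperature threshold and the cooling in your own system.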